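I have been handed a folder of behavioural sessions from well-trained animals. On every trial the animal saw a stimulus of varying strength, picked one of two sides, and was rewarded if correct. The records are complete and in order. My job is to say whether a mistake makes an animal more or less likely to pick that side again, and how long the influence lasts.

The natural first move is one regression per animal over everything: logit P(right) = session bias + stimulus terms + weighted past rewarded choices + weighted past wrong choices, seven lags each (right +1, left −1, zero for the other outcome).

But experts rarely err, so spells of inattentive responding on one side could dominate the errors and flip negative weights, meaning switching, to positive. I'll use that fit diagnostically, watching for positive error weights that hardly fade. I'll also see whether repetition increases as errors accumulate in a row.

My main estimate needs hidden states. I'll fit a GLM-HMM, where each state has its own logistic stimulus and bias weights, restarting repeatedly and letting held-out sessions choose among one to four states. Trials exceeding 0.8 posterior probability for a strongly stimulus-driven state count as engaged. Then I'll rerun the regression separately on engaged and disengaged trials, preserving true lags.

The reversal has only been shown in one task, so I mustn't tune towards it. Putting history-free, state-switching simulations through everything will reveal how much switching my sorting manufactures.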